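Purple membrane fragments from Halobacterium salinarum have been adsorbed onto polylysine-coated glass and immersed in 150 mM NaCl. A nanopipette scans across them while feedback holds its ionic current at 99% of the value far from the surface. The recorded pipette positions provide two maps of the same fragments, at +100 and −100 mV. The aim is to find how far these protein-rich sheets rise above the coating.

Feedback stops the pipette at a distance d that depends on surface charge σ and bias. For fragment f on support s, the recorded step is therefore

h(V) = t + d(σ_f, V) − d(σ_s, V).

Reversing bias roughly mirrors the dependence on charge, so write d(σ, ∓100) ≈ E(σ) ± O(σ), with E even and O odd. Adding and subtracting give

mean height ≈ t + E(σ_f) − E(σ_s),

Δh = h(−100) − h(+100) ≈ 2[O(σ_f) − O(σ_s)].

E peaks near zero charge and falls on both sides. Averaging therefore leaves an error, potentially several nanometres, that makes the more strongly charged surface look too low.

Subtraction eliminates t. Because O is nearly linear, σ_f − σ_s ≈ 5.8Δh under these conditions, in mC/m² with Δh in nm.

To isolate t, simulate d for your pipette using Poisson–Nernst–Planck equations. Obtain σ_s by matching bare-support approach curves at both biases, add the contrast to get σ_f, and solve the first equation.

Support for this model comes from lipids on mica, so verify the estimate by atomic force microscopy at about 100 pN. Stacked fragments also give t directly, provided both exposed faces carry identical charge.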